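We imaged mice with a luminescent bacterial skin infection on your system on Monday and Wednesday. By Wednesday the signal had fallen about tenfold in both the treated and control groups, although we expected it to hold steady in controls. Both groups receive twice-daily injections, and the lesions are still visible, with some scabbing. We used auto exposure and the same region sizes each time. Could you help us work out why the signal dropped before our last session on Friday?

My best bet is the scabbing, which can block light while the bacteria persist. First, though, compare both days in radiance or total flux (photons/second), because auto exposure makes raw counts incomparable. If the drop disappears, that was the cause.

Otherwise, check whether scabbed lesions dimmed most or glow mainly around their edges. The other candidates are natural clearance, since lesions can outlast the bacteria, and reporter dimming or plasmid loss. Also check the vehicle, since repeated DMSO/PEG 400 injections may lower bacterial burden even from a distant site, though this is uncertain for your strain and schedule.

On Friday, leave scabs intact and match positioning, anaesthesia and time since injection. If that's your endpoint, plate homogenised lesions for CFU and image the plates. High counts with glowing colonies suggest shielding or metabolically quiet bacteria, dark colonies indicate reporter loss, and low counts suggest clearance or a vehicle effect, which a follow-up against saline would separate. Use CFU for the treatment comparison if the readouts disagree.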